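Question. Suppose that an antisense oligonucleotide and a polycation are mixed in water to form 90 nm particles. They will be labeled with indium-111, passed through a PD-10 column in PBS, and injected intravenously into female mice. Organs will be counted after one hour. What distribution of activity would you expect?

Model answer. The quoted size belongs to a charge-assembled material before its cleanup. Purification can itself make such particles clump, probably through resin contact and weakened repulsion in salt.

Dispersed 90 nm particles should go largely to liver and spleen. However, siRNA/polycation particles can form micron-scale aggregates during PD-10 desalting into PBS, and these similar complexes may do so too. Clumps could lodge in lung capillaries and be mistaken for lung targeting.

To find out, rehearse with nonradioactive indium and measure size before and after the column. If large particles appear, pass the pool through a sterile 0.22 µm PVDF filter, and require one population with a polydispersity index below about 0.3. Recovery is about 80% for the siRNA particles, but both recovery and cargo retention need confirming here. Calculate the injection volume from the filtrate's measured concentration.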